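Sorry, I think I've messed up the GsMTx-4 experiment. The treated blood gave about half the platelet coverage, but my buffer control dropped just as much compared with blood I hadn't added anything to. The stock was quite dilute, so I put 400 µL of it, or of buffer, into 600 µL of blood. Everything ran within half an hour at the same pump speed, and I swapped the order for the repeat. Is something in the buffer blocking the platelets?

It's almost certainly the dilution. Adding 400 µL to 600 µL takes a haematocrit of 45% down to 27% and cuts platelets and von Willebrand factor by 40%. Red cells push platelets towards the wall, so that could easily halve coverage. Your control caught it, and GsMTx-4 still needs a fair test.

- Make a stronger stock and keep additions to 1 or 2% of the volume. For example, 10 µL of 500 µM in 990 µL of blood gives 5 µM. Freeze single-use aliquots in low-binding tubes.
- Run untreated blood, matched vehicle and peptide, with about ten minutes' preincubation each, and keep swapping the order.
- Add one tube with 400 µL of the donor's platelet-poor plasma in 600 µL of blood. If coverage drops again while the small buffer addition does nothing, dilution explains it. If plasma is much better than the same volume of buffer, check the buffer's pH, salt and calcium.

If you're stuck with the dilute stock, use it to replace plasma. Spin the blood, remove only platelet-poor plasma, add back an equal volume of stock and remix gently, treating the control identically. This preserves cell counts but still dilutes plasma proteins and can activate platelets, so fresh peptide is the better option.

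If GsMTx-4 then reduces coverage, bear in mind that it can partly inhibit P2X1, an ATP-gated channel that supports thrombus growth. Before crediting mechanosensitive channels, block P2X1 with 1 µM NF449 and compare NF449 plus peptide against NF449 alone.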